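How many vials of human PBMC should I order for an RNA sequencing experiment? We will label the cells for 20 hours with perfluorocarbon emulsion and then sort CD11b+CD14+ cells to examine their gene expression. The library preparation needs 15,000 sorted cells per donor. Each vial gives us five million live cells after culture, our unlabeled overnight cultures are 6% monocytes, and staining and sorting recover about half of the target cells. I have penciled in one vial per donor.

Budget at least two. Labeling can reduce the CD11b+CD14+ fraction to 5–12% of its unlabeled level without harming viability, even if you scrape low-attachment flasks. Taking the low end, you need 15,000 / (0.06 × 0.05 × 0.5), or ten million live cells.

This allowance is provisional, so buy extra for paired labeled and unlabeled pilots from several donors, and base the final order on slightly less than the poorest ratio. Measure absolute monocyte recovery before sequencing. If it is low, apparent expression changes may reflect which cells you managed to sort.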